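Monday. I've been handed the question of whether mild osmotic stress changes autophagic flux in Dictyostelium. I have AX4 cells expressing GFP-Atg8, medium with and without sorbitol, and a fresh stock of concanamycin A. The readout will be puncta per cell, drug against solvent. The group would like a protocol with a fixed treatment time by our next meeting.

My instinct is to wait for the biggest rise in AX4. But how would I know those extra puncta were autophagosomes? The drug could drive reporter into aggregates or onto other membranes while the cells look perfectly well.

I need a matched atg1 null with the same construct in the pilot. Whatever the drug does to its counts cannot be flux. It may be speckled already, so I'll work with Δ, the treated mean minus the solvent mean.

I'll run both strains in both media, half-hourly to two hours, on three separate days, with dextran-loaded cells alongside to check neutralization.

Once lysosomes are impaired and AX4 Δ is consistently positive, I have my floor. When null Δ starts moving, I have my ceiling, unless saturation or damage comes first. I'll be tempted to wait for full neutralization, but the ceiling takes priority.

Then I'll test one intermediate time in both media, checking that the null's confidence interval excludes anything that could pass for a sorbitol effect. If the limits leave no room, I'll try another dose or inhibitor.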